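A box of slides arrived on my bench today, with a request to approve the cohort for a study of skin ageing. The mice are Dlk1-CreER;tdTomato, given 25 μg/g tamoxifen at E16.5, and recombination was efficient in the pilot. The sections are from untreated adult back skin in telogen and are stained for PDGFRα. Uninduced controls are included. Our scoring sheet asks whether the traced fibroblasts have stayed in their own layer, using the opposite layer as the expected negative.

A hurried verdict could excuse label in both layers on the grounds that strong induction widens the territory, and that would be the wrong standard for these slides. The broad pattern belongs to Lrig1-CreER. With that driver, sparse induction at E16.5 marks mostly arrector pili and dermal papilla, while efficient induction extends to numerous sheath cells, reticular fibroblasts and a few Sca1+ cells in the fat. The opposite layer then fails as a negative.

These animals carry Dlk1-CreER, however. Its E16.5 label should stay in the lower dermis of adult telogen skin, and these mice have had no treatment that might disturb it. Our scoring sheet is appropriate as written.

I will outline the upper and lower dermis and work out what proportion of PDGFRα+ cells is red in each, mouse by mouse. I expect labelled cells below and an essentially negative papillary layer. If I see that, and the uninduced slides pass the routine leakiness check, I will approve the cohort. Substantial papillary label would need investigating first.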